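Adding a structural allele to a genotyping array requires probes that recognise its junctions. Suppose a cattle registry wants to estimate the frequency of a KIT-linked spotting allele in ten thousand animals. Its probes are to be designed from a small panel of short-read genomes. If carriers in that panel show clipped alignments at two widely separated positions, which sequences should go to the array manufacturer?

The junctions must be sequenced before probes are chosen. At cattle KIT, one segment missing from the reference can cause carrier-specific clipping at its true position and at a distant, intact site. A probe built by joining those positions would target a rearrangement that does not exist, undermining the frequency estimate.

Amplify across both positions in homozygotes of each genotype and sequence the products with long reads. Add the recovered allele to the reference and remap the panel, which should largely clear both clusters. Send the manufacturer only junctions read directly from that allele.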